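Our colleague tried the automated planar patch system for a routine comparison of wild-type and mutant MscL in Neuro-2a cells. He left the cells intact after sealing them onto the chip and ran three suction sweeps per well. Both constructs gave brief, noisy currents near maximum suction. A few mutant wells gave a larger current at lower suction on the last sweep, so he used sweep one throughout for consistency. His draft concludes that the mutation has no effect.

The discarded sweeps may contain the effect. Initial flickers are typically partial responses, probably restrained by the cytoskeleton, and can make different variants look identical. He should cycle each well about ten times, allowing recovery, to collect several large, smooth responses that shut promptly on release. He should classify sweeps blind to construct and pressure, then compare per-cell averages of these full thresholds, keeping partial thresholds and unconverted wells separate. This approach is not established on chips, so he needs to pilot the pressure range and cycle reporter-only cells identically.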